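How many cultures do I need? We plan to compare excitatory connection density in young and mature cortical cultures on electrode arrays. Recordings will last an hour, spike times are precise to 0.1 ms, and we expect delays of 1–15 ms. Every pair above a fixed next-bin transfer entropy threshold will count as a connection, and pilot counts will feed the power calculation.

Best answer: Your calculation rests on a count that more than one property can raise. Whichever group has more of the unintended property gets extra credit, however many replicates you run. Hearing researchers meet this when listeners call a falling tone "rising" because it is high overall.

Transfer entropy rises when a spike foretells silence, as well as when it foretells firing. In simulated networks, many leading pairs can be anticorrelated, even among excitatory cells, and most of those lack a synapse. If one age has more of them, it could falsely look better connected.

So check the pilot first. Because your delays vary, a real synapse could look negative at the wrong lag. Scan lags with roughly 1 ms bins, take each pair's sign at its cross-correlation peak, and report the negative fraction of high scorers at each age. Keep only positive pairs. Scanning and signing are untested together, so validate them in simulations resembling your cultures, then estimate your sample size from the corrected counts.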